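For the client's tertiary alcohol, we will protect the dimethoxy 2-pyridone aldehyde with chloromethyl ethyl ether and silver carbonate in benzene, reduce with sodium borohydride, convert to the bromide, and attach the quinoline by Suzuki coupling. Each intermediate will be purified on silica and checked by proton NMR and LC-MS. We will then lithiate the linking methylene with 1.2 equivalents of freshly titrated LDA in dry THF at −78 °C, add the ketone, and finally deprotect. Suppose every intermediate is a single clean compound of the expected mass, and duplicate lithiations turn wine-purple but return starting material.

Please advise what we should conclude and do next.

The purple colour is encouraging, since a carbanion delocalised between these rings should be intensely coloured. It says little about yield, however, because a trace of anion or radical anion could look the same. Bad base or wet solvent is unlikely with fresh titration, dry THF and duplicate runs, and recovery of starting material argues against destructive attack on the quinoline.

One risk lies back at the protection step. A 2-pyridone can alkylate on nitrogen or oxygen, giving isomers with identical masses and similar proton spectra, either of which could pass cleanly through the sequence. Silver carbonate in benzene favours oxygen, so I would expect the alkoxypyridine, but that preference is less dependable with such a reactive chloromethyl ether, and the acetal may migrate to nitrogen with acid or heat. Nothing listed establishes which isomer you have. An N-protected pyridone could lithiate elsewhere or give a differently chelated, unreactive anion.

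Even the intended isomer could return unchanged. Its alkoxy groups could direct lithiation onto the ring, although the methylene should be more acidic. More plausibly, the stabilised anion removes a proton from the ketone, if that is enolisable, or adds to give a crowded alkoxide that reverts on warming. Extra LDA or a warmer reaction would therefore be a guess, and could make matters worse.

I would conclude only that the addition has failed on a substrate of unconfirmed connectivity. Before spending more material, run an HMBC on the existing intermediate. A protecting-group methylene carbon near 90 ppm suggests oxygen attachment, whereas one near 70 to 75 ppm, with its protons correlating to both carbons flanking nitrogen, means the protection needs revisiting. If the structure holds, repeat one small lithiation, quenching half with deuterated methanol before ketone addition and the rest with acetic acid afterwards, both at −78 °C. Deuterium at the methylene without any alcohol would place the fault in the addition, while product would implicate reversal during the earlier workups.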